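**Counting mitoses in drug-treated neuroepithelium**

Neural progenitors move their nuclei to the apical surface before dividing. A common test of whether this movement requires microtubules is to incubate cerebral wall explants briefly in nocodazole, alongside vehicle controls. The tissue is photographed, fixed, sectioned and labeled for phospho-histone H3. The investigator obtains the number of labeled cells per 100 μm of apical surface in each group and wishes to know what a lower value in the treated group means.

A density can fall because there are fewer cells or because they occupy more space. Nocodazole can produce the second effect directly. Deprived of microtubules, columnar progenitors become squat, thinning the wall and extending the apical surface roughly 1.2–1.3-fold. Expect this alone to reduce mitoses per unit length by around 20%. Measure the extension and correct for it before drawing conclusions.

1. **Trace the surface.** Follow its curve between identical landmarks before and after treatment, in the direction of sectioning. Windows of fixed width cannot reveal expansion.
2. **Find the expansion factor, s.** Divide the after/before ratio of treated explants by that of controls. If only fixed specimens exist, divide treated by control length between matched landmarks in littermates.
3. **Correct each treated explant.** Use corrected density = s × 100 × count / traced length in μm. Alternatively, compare total apical mitoses between matched landmarks.
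4. **Verify the spreading.** Look for a thinner wall, wider gaps between sparsely labeled progenitors, or enlarged ZO-1 outlines in surface view.
5. **Consider the second dimension.** Equal expansion along and across the section calls for s² when section thickness is fixed. Judge this from mean endfoot area, since the choice can change the sign of the result.
6. **Report all three quantities.** Give raw density, s and corrected density, and propagate the uncertainty in s.

A deficit that survives correction is consistent with impaired nuclear migration, although a small one may lie within measurement error. Nocodazole can also prolong mitosis, so quantifying failed arrivals requires following live nuclei.

Reports of expansion are mixed, and it may not occur in every preparation. Determine s for your own tissue, dose, exposure time and mounting. Where the surface neither expands nor shrinks, no adjustment is needed.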